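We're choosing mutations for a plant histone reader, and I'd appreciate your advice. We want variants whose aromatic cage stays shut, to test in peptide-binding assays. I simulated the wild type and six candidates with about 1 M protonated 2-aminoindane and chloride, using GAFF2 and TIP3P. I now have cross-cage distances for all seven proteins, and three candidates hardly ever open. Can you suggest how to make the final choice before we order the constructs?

Those three may be closed because they met too few free probes. Aromatic molecules can gather into stacks at this concentration even when each carries a charge, so distances alone cannot settle your choice.

Start by following cluster sizes and computing g(r) between aromatic ring centres. If there is no prominent 3.5–6 Å peak with enduring stacks, keep your model.

Otherwise, attach a dummy site without charge at the aromatic centroid in all seven systems. Set its self-interaction to a 12-6 potential with Rmin = 12 Å (Rmin/2 = 6 Å for Amber) and ε = 0.0001 kcal/mol. Explicitly zero its Lennard-Jones interactions with everything else, because ordinary combining rules would disturb the cage and water. Regard these as untested starting values for aminoindane, and confirm that stacking disappears and g(r) tends to one.

Next, try ten 20 ns replicas per variant, analysing only their second halves, and run a neutral probe separately. Prefer mutants that stay closed with both probes, even in minor clusters, while the wild type opens. Your assays must confirm the prediction.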